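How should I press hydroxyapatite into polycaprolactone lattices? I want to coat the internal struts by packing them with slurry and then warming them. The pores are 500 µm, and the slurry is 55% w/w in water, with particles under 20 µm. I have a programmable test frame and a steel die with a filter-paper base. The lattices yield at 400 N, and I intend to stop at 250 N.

Crushing such a soft polymer is the natural fear, but 250 N leaves you a comfortable margin.

I'd look at the permeable base. Wherever a thick suspension is squeezed against something that passes only its liquid, filling has to compete with filtration. If the push takes long enough, the mixture can become too stiff to enter even generous openings.

Your filter paper could therefore leave a cake outside a mostly empty lattice, and you might decide that hydroxyapatite sticks badly when little of it ever arrived. With calcium carbonate in PLA, 1–5 mm/min coats sparsely and 100–200 mm/min coats well at the same force, probably for this reason. For your materials that's only a suspicion, and the speed needed may differ.

So choose plunger speed by a short trial. Try 5, 50, 100, 200 and 400 mm/min, driving straight to 250 N each time, with identical slurry and heating. Use spares to set the stop trigger so that overshoot doesn't change the true peak. Sonicate, dry and weigh the lattices, and section some to inspect the centre. If speed matters here, mass gain should climb and then flatten. Press your real samples at a speed on the flat part.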